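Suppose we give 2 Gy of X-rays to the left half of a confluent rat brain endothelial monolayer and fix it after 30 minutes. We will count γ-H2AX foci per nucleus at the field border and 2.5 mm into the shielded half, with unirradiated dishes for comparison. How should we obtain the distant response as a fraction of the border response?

Each count combines background with a response that develops until fixation. With distant count D, border count B and sham count S, the fraction is R = (D − S)/(B − S).

One might expect mixing during transport to raise R. In these cultures, movement instead lowers the distant response relative to the border.

S contains only background, so subtracting it cannot recover lost response, even if the shams travel too. The loss must therefore be prevented. Hold the dish motionless at culture temperature and pH for all 30 minutes, fix it in place, and then calculate R.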